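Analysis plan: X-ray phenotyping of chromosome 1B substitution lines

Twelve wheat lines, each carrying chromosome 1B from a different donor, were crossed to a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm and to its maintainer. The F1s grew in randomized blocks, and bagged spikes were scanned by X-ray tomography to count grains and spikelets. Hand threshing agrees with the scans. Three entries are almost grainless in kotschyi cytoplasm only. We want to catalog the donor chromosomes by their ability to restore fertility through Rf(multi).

The three grainless entries will be recorded as unresolved and judged after backcrossing. Ranking chromosomes on F1 scans could seriously understate their restoring ability, because a 1BS arm that appears inactive in the F1 can support normal seed set in the next generation at the same dose. Accurate counting does not remove this problem. Nor do the fertile maintainer crosses, which establish a role for the cytoplasm without tracing the failure to 1BS.

1. We will pollinate each unresolved F1 with the 1RS.1BL maintainer. Crossing in this direction retains kotschyi cytoplasm and makes the donor the only source of intact 1BS.

2. We will type BC1 seedlings with 1BS and 1RS markers and retain those with both. Transmission through eggs is normal, so we will sow about twice the number needed.

3. Every block will also contain a known single-dose restorer, the sterile tester and wheat-cytoplasm controls. Spikes will be bagged before anthesis and scanned at maturity. Each plant's score will be its grain count divided by its spikelet count.

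4. The primary comparison will be with the single-dose restorer, expected to score about 2, against about 3 for full fertility. Entries reaching that single-dose level will be cataloged as functional, whatever their F1 scores. We regard this as the most probable outcome.

5. Entries remaining sterile will undergo further backcrosses and crosses to a second tester. Only consistent failure will be cataloged as nonrestoring, as would be expected if the locus had been deleted.

We will not use F2 ratios. Pollen lacking the restorer is at a disadvantage in this cytoplasm, so the expected sterile quarter may nearly vanish.

Support for recovery comes from limited greenhouse work, and genetic background is only a suspected cause. We will therefore report both generations and test any proposed hybrid combination directly.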